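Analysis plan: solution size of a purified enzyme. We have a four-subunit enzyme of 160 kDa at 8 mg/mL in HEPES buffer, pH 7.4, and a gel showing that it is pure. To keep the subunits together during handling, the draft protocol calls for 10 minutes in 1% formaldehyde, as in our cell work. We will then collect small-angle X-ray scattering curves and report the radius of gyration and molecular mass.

A scattering curve sums contributions from every particle in the beam, and the largest dominate at low scattering vector q. In purified protein, 1% formaldehyde can create aggregates within 10 minutes, which would inflate both quantities we intend to report. Cells probably tolerate that dose because crowding restrains their proteins. We will therefore amend the protocol.

1. We will replace formaldehyde with the NHS ester BS³, dissolved just before use in our amine-free buffer. At 1-10 mM, it generally leaves scattering essentially unchanged for up to an hour.
2. We will start at 1 mM for 30 minutes and quench with 20-50 mM Tris, pH 8. Molar excess is reagent concentration (mM) times protein mass (kDa), divided by protein concentration (mg/mL), giving 1 × 160 / 8 = 20 per tetramer. More dilute batches will receive less.
3. A pilot time course will run beside untreated enzyme. We will choose the mildest condition showing enough subunit linkage on a denaturing gel.
4. After subtracting matched backgrounds, we will overlay treated and untreated curves and reject any condition that raises intensity below about 0.5 nm⁻¹. An upturn following q⁻⁴ indicates large, compact aggregates. An atomic model cannot replace the control, because the starting material may already contain oligomers.
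5. Should formaldehyde prove unavoidable, we will use 0.1% for 10-20 minutes, quench with 500 mM Tris, pH 8, and leave gel samples unheated. Longer exposure alters curves even at that dose. Poor linkage will prompt a change of reagent before any increase in formaldehyde.

Size and mass will be calculated only from samples that pass. These doses rest on evidence from few proteins, so our own overlay will decide. A pass establishes overall shape alone and does not show that the enzyme remains fully active.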